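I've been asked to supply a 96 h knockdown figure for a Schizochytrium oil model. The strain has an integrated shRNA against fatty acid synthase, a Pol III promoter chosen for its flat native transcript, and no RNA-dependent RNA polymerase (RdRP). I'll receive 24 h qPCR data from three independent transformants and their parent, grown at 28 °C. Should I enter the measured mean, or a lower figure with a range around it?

The obvious worry is an odd integration site, but three independent transformants should expose that. What bothers me more is that a response measured near the start would stand in for one after days of exposure. Living systems often respond less as a treatment continues, even when it is visibly still being delivered. Psychologists meet this when they replay mood-setting film clips: people keep reporting the mood, while its influence on their choices dwindles, for reasons unknown.

My flat promoter is like those mood reports. It reassures me about the input, when the model depends on how much target mRNA is being removed. Entering the mean would understate late synthase activity and send too much carbon elsewhere.

The analogy can't give me a number, so I need what is known about this host. Its knockdown weakens by 60–96 h even with steady promoters, possibly because it has no RdRP to amplify the signal. An added RdRP wins back about 20% at 96 h, and I can borrow that as a rough measure of the loss.

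I'll enter the lower figure, then. If the mean is 75%, subtracting 20 points gives 55%, and dividing by 1.2 gives about 63%. I'll label these as estimates and ask for model runs with losses from 5 to 35 points. If those runs lead to different decisions, I'll request RNA at 60 and 96 h.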